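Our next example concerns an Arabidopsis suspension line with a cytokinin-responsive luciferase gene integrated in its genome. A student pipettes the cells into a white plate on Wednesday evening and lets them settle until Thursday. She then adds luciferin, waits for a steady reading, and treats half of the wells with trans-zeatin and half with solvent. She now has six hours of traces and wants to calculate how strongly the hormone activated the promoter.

Should the overnight wait worry us? It would in freshly transfected suspension protoplasts, where a newly delivered plasmid builds up background that can hide induction by morning. Her reporter, however, is stably integrated. These cells were expressing it long before Wednesday, and plating them started no new burst of plasmid expression. She can keep her schedule and analyze the traces as usual. She checks that the two groups agreed before treatment, integrates each curve from the moment of addition, and divides the mean zeatin area by the mean solvent area, reporting their difference too.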